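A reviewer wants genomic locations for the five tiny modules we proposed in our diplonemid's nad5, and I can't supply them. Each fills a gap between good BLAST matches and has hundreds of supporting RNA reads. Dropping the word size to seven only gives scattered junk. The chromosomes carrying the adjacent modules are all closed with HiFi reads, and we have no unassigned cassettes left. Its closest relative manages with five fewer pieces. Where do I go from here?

Those five are probably edited ends of the neighbouring modules. Dense A-to-I and C-to-U editing stops BLAST early, even at word size seven, which would also explain your relative's count. Test each gap separately.

1. Extend both neighbours into their genomic flanks without gaps, in transcript orientation, recoding G as A and T as C in both sequences. Restore the bases and check that mismatches are genomic A to cDNA G, or C to T. Very short extensions can fit by chance.
2. Inspect what remains in sense-strand RNA reads. Runs of T point to U-appendage, which has no genomic location.
3. Search the raw HiFi reads for anything still unexplained, allowing the same substitutions. Real tiny modules remain possible, so list unplaced stretches as unassigned.
4. Seek confirmation in U-tailed or partly edited precursors, using total RNA reads (mapped with an editing-tolerant aligner) or circular RT-PCR. Exclude genomic variants with your DNA reads.

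If editing accounts for them, withdraw the five modules, enlarge their neighbours, renumber, and give the reviewer a DNA versus RNA alignment of each junction with the edits and revised coordinates.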